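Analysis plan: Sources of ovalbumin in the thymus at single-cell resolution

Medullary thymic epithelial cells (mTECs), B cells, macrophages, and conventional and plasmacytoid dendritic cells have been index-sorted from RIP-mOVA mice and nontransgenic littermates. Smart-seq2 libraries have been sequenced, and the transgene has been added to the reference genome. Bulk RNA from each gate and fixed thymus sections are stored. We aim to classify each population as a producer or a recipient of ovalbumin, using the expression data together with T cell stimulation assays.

Ova read counts alone will not define producers. Smart-seq2 copies polyadenylated RNA of either orientation and yields unstranded libraries, so it shares the ambiguity of ordinary qPCR. By qPCR, RIP-mOVA shows Ova across multiple antigen-presenting subsets, including dendritic cells, while RIP-OVAhi shows it only in mature mTECs. Antisense transcription may be responsible and could cause whole clusters to be mislabelled. We will not infer restriction from the promoter or from tolerance in chimeras.

1. We will count Ova in every population, taking background from matching nontransgenic cells. No transgenic cluster will be presumed negative.
2. Unexpected positive cells will be retained unless they fail independent quality checks. In bulk RNA, we will express Ova and Epcam relative to mature mTECs as 2^(−ΔΔCt). Ova well above Epcam will weigh against epithelial carryover.
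3. Classification will rest chiefly on strand-specific reverse transcription of the bulk RNA, since changing a counting option cannot restore orientation. One reaction will contain the reverse primer to copy sense RNA, and another will contain the forward primer to copy antisense RNA. Both will first be validated on transcripts of known orientation.
4. A third reaction, with enzyme and no primer, will measure self-priming. Substantial background will trigger a change to tagged primers. Clean no-RT controls will not count as evidence against antisense RNA.
5. Standard curves will provide sense (S) and antisense (A) copies above background. We will tabulate S and S/(S+A) by population.
6. Stored sections will undergo in situ hybridization for sense Ova with lineage markers, since bulk measurements cannot identify individual expressing cells.
7. Recipients must lack sense transcript and stimulate specific T cells without added peptide. Sense-positive populations will be called potential producers, and positives of unknown orientation will remain unclassified.

Support for the antisense explanation is indirect, so genuine expression by dendritic cells remains an admissible outcome. Our classifications will apply to this line only.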